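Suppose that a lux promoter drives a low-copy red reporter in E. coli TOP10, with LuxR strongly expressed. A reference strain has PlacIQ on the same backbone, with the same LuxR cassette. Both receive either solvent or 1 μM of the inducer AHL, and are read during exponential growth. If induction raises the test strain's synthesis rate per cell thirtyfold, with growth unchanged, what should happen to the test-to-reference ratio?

Because the yardstick is treated along with the sample, we must ask whether it responds. One that shrinks by half doubles the apparent effect. The customary reference J23101 has this weakness: LuxR plus AHL can repress it, which is why it should serve as a denominator only when one of the two is missing.

That distortion requires a susceptible promoter, and the repression is specific to a few. This experiment uses PlacIQ, which holds steady under LuxR and AHL in this host with this kind of reporter. The numerator therefore rises thirtyfold over an essentially constant denominator.

Divide each test culture by its identically treated reference, as planned, and report the values relative to PlacIQ. Expect the ratio to rise about thirtyfold.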